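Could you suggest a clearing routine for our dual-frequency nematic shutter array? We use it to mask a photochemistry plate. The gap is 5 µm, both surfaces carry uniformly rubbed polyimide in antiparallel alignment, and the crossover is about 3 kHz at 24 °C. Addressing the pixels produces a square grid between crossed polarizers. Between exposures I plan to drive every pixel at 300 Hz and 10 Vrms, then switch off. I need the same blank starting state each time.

Your planned low-frequency drive is appropriate.

Clearing becomes difficult when patterned anchoring supports a metastable network of disclination lines. An energy barrier then separates that network from the line-free texture, so the grid can return even after the bulk has stood upright. Such cells benefit from a sweep through the crossover to disrupt the lines first.

Your surfaces are uniformly rubbed and antiparallel. They favor one uniform alignment, and their pretilt gives the director a preferred direction in which to rise. The grid simply shows which pixels are being driven, and the anchoring has no pattern to sustain it. Proceed as follows.

1. Let the array settle at 24 °C. Photograph it at zero field with the rubbing direction at 45 degrees to the crossed polarizers, and keep the lamp and camera settings fixed.
2. Address a typical mask for a normal exposure time.
3. Drive all pixels at 300 Hz and 10 Vrms. This is well below crossover, so the dielectric anisotropy is positive and the director turns toward the field. Hold until transmission stops changing.
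4. Bring all electrodes to zero volts and record transmission until it returns to the reference level. Set your waiting time comfortably longer than this recovery.
5. Compare previously addressed pixels with their neighbors. They should agree as closely as they did in the reference image.
6. Repeat over several cycles, including your longest exposure, to confirm that the wait is sufficient.

Block the photochemistry lamp during clearing, because the array's transmission changes as it switches and relaxes. Keep the temperature steady too, since warming changes both birefringence and relaxation time. Once the blank image is reproducible, use those timings for routine exposures.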